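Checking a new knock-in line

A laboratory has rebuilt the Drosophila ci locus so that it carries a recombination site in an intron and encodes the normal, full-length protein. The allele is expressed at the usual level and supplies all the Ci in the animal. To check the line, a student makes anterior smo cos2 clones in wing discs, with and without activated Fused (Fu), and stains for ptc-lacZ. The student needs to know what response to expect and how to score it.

When Cos2 is missing, the direction of the Fu response depends on whether Ci retains its Fu sites. Variants that have lost a cluster stay flat or are inhibited, whereas intact Ci is strongly stimulated. This allele encodes the normal protein, so every site is present and the ordinary expectation holds. Predict a clear rise, roughly a doubling. Divide clone intensity by the border intensity of wild-type discs from the same experiment, then subtract the value without Fu from the value with Fu. An increase shows that the line responds.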